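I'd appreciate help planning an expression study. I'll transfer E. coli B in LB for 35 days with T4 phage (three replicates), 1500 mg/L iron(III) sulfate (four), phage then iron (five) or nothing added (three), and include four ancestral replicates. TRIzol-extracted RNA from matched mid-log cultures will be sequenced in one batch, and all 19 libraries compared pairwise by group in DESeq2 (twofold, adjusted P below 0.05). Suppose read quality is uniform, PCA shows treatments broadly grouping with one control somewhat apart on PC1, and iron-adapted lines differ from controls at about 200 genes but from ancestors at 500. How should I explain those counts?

I first ask what each comparison contains. Iron lines differ from ancestors by both iron exposure and 35 days of adaptation to LB and serial transfer. The controls share that passage history, so common changes largely cancel, and I'd expect a shorter list against them.

Could the separated control be responsible instead? With three controls, it could shift the mean or inflate dispersion, and three replicates give somewhat less power than four. But to create most of this gap, it would have to obscure hundreds of twofold changes. With uniform read quality, broadly coherent groups and only modest separation, I think ordinary divergence among independently evolving populations is likelier than a failed sample. I'd keep it, and check that fold changes remain similar without it.

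I'd therefore explain the roughly 500 genes as total evolutionary change, including general laboratory adaptation, and the roughly 200 as the better estimate of change associated with the iron treatment. I wouldn't label exactly 300 genes as laboratory adaptation, because thresholded lists needn't be nested. The planned control-versus-ancestor comparison will identify the shared component, and I'd expect many genes found only against the ancestor to move in the same direction in the controls.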